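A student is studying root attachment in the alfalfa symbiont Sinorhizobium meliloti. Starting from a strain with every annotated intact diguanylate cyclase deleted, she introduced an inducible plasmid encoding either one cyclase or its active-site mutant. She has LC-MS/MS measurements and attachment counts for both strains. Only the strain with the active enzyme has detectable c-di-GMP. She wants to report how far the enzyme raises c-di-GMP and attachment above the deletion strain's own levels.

The usual approach treats the mutant as the starting level, but this can exaggerate the rise. Expressing a dead cyclase can make c-di-GMP undetectable in a deletion strain that otherwise holds nearly as much as wild type.

**1. Which measurements and comparisons does she need?**

Above all, she needs the deletion strain carrying empty vector, which is her baseline. She should grow it beside both expression strains and wild type with empty vector, matching inducer, antibiotics and growth phase.

Active minus empty vector is the net effect of expression. Mutant minus empty vector is the dead protein's effect. Active minus mutant tests dependence on catalysis. Attachment needs the same comparisons, because a protein can change a phenotype without catalysis.

**2. What can she say about undetectable samples?**

They give upper bounds. For now, she can say that the enzyme produces c-di-GMP and that the baseline is undetermined. If the empty-vector level proves measurable, the mutant's fold reduction is at least that level divided by the detection limit. If it too is undetectable, she should report no detectable accumulation under these conditions and give the limit.

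**3. How should she trace any remaining pool?**

She should search cyclase pseudogenes for complete catalytic domains beyond the stop or frameshift, and for nearby alternative start codons, since restart or readthrough may yield working enzyme. Next, she should express each candidate through to its intact ortholog's stop codon, tagged at both ends to reveal fragments, and compare c-di-GMP with empty vector and a construct lacking the catalytic domain. Overexpression shows only capability, so she must then delete positive candidates from the deletion strain and compare each with its immediate parent.

These effects rest on one strain, with mixed findings elsewhere. She should test for them in hers and confirm with a riboswitch reporter across times and conditions.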